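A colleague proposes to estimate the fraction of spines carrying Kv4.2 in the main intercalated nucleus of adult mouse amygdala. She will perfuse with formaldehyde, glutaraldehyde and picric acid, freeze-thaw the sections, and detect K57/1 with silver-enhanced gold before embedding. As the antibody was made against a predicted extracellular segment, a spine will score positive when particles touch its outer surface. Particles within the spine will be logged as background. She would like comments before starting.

The preparation is suitable, but the scoring rule would throw away the signal. In this tissue, after aldehyde fixation, K57/1 specifically labels the inner side of extrasynaptic membranes, including those of spines. She would call labeled spines negative and inflate her background estimate at the same time.

She should begin with a small run at 2.5 μg/ml, recording particles on each side of the membrane. That run needs Kv4.2 knockout sections, plus wild-type sections stained with the C-terminal antibody at 1.6 μg/ml. Inner gold qualifies as specific when the knockout lacks it and the second antibody reproduces its pattern. Replica labeling provides independent confirmation, with gold expected on the protoplasmic face.

These controls do not reveal which epitope is bound, so her report should describe the location without claiming a mechanism.

I recommend going ahead with a revised rule: once the controls agree, score spines by the gold lining the cytoplasmic side, and take background from the same zone in knockout spines.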